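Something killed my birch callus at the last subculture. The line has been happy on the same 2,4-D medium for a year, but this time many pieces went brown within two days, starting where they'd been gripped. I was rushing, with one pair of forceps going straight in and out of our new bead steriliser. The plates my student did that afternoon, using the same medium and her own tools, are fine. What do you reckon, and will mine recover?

You almost certainly scorched it. Bead sterilisers run at about 250°C, and browning from the grip marks, with your student's plates healthy, fits hot forceps. The dead tissue won't recover, but pale, firm parts should regrow within two to four weeks.

1. Move the healthy portions to fresh medium now, trimming off the brown and keeping the clumps at least 5 mm across.
2. Rotate two or three pairs of forceps, giving each about 15 seconds in the beads and a minute or more to cool. Touch them to spare agar first, and wait if it hisses or melts.
3. Scoop the callus gently, since crushing also browns it.

Transfer again if brown pigment leaches into the agar, and ask your student to save a plate as your backup.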